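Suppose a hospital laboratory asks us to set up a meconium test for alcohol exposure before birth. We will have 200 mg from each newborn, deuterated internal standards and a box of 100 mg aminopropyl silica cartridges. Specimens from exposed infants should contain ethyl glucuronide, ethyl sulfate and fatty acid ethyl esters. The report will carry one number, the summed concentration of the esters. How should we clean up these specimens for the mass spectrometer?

Most people would try a hexane extraction and a single elution from the cartridge, and here they would be right.

Meconium does punish simple cleanups when you want ethyl glucuronide and ethyl sulfate. Strip those two off aminopropyl silica with ammonia in methanol, and you get large interferences. They call for separate elutions, with a weak acid wash in between.

But look at what goes on our report: only the esters. Even in a procedure covering all three markers, the esters are already in their vial before the polar extract touches the cartridge. Nothing you pass through afterward can affect them.

So homogenize the 200 mg with the deuterated standards in 0.5 mL of methanol, extract with 1 mL of hexane, and centrifuge. Condition the cartridge with 1 mL of hexane, apply the hexane layer, and collect the esters in 1 mL of dichloromethane. For this hospital, we end the cleanup there and take that fraction forward for measurement.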